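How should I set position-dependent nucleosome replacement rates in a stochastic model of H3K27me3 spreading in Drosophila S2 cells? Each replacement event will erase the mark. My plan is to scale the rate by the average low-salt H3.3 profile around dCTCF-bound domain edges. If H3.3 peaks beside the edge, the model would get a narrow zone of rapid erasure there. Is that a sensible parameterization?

No, because that puts your fastest replacement where labeling of new histones dips. In S2 averages, low-salt H3.3 and metabolic labeling diverge at dCTCF-bound edges and several other boundary classes, though they rise together at GAGA factor sites. Treat H3.3 as enrichment only. Constrain the model with S2 CATCH-IT labeling for your boundary class, viewed beside nucleosome density. The dip coincides with nucleosome depletion, so it doesn't establish a slower rate per nucleosome either. Remove the H3.3-scaled erasure zone, and state any local rate you choose as a model assumption.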